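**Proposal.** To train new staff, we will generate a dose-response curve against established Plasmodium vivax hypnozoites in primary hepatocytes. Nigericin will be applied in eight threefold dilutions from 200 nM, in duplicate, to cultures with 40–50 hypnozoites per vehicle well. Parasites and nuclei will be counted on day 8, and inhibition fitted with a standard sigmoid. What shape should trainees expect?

**Review.** This assay relies on treated cells to complete the readout, which invites the worry that the drug will interfere with its own measurement. Damaged hypnozoites disappear only when cleared, a process that seems to need healthy hepatocytes. At host-toxic concentrations, counts can therefore rise again and give a bell-shaped inhibition curve.

That requires a dose high enough to injure the host. Your highest is 200 nM nigericin, the accepted positive control in this assay, at which parasites are cleared. Every other point lies below it, so the series stops short of the troublesome range.

Trainees should expect counts to fall as the dose rises, with no rebound. Normalise to vehicle and the 200 nM wells, include all eight concentrations, and fit the ordinary sigmoid as proposed.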